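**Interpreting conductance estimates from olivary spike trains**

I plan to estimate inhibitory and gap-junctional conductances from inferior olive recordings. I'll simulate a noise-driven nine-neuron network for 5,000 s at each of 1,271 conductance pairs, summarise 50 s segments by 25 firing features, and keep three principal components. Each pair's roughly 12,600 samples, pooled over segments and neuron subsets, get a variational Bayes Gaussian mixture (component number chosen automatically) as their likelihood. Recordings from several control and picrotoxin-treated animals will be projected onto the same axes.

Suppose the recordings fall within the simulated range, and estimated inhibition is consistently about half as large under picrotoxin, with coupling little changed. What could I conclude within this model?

I first wonder whether Gaussian mixtures can represent what a nonlinear network produces, since switching between firing regimes could give skewed or multimodal distributions. But I am fitting only three dimensions, with an adaptable number of components, and mixtures handle such shapes well. The 12,600 samples come from just 100 time segments, so I trust the tails less than the bulk. Still, my recordings lie within the simulated range. To manufacture a consistent twofold shift, fitting errors would have to favour the wrong region systematically across many separately fitted grid points. Modest local errors are much likelier.

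Next I ask whether inhibition and coupling could trade off, because both affect synchrony. That would matter if my three components retained only one combination of the two conductances. However, inhibition also changes excitability and firing rate, while coupling chiefly changes how neurons fire together, so a broad feature set should separate them. Severe confounding would appear as long ridges in the likelihood surfaces and would tend to move both estimates together, whereas only one moves here.

I would therefore conclude that, within this model, the firing changes under picrotoxin are explained by roughly halving inhibitory conductance, with little change in gap-junctional conductance. That fits picrotoxin's block of GABA-A receptors. These are effective network parameters, so the halving need not mean that exactly half the receptors were blocked. Synchrony could also rise with the junctions unchanged, because reduced inhibitory shunting lets the same junctions couple cells more effectively.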